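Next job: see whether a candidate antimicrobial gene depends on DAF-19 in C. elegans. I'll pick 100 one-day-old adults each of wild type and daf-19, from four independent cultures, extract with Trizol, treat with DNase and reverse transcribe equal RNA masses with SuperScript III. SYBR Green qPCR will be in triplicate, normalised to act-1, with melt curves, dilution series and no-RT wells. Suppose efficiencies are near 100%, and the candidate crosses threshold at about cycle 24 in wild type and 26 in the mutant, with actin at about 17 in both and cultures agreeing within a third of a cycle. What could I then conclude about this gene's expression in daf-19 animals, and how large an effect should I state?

The candidate lies 7 cycles behind actin in wild type and 9 behind in the mutant. At near 100% efficiency, that two-cycle difference corresponds to one quarter as much transcript, provided that the reference and the animals are comparable.

Normalisation cancels loading differences only if act-1 is equally abundant in both strains. To create this result from an unchanged candidate, actin would have to be fourfold higher in the mutant. Yet equal RNA masses give cycle 17 in both, so that increase would have to be concealed by a matching fourfold loss of input or reverse transcription yield across four independent cultures. This is implausible. The raw candidate values show the same two-cycle shift, so normalisation contributes essentially nothing to the effect.

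Developmental history is a difference that actin would not cancel. Strong daf-19 mutants form dauers constitutively, so adults may have recovered from dauer or developed late. Picking one-day-old adults removes the major danger of comparing different stages, provided that age is counted from the final moult. Passage through dauer can leave lasting expression changes, but nothing here suggests that it accounts for a fourfold drop in this gene. It bears mainly on how the mutation acts, as does the mutant's lack of sensory cilia. Any dauer-suppressing mutation in the strain, such as daf-12, should also be present in the control.

With clean melt curves and no-RT wells, the conclusion is that the transcript is about fourfold lower in one-day-old daf-19 adults, at roughly 25% of wild type. Allowing a third of a cycle either way gives roughly three- to fivefold, although the reported interval should come from the four cultures' ΔCt values. Normal expression therefore depends on DAF-19 under these conditions, directly or indirectly, while some expression persists in the mutant.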